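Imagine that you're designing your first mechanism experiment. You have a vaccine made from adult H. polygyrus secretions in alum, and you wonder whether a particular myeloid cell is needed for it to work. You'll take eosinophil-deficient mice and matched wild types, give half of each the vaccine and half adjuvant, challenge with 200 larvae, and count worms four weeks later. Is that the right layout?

Keep all four groups, and test the interaction between genotype and vaccination. Randomise treatment within each genotype, count blind, and ask whether the vaccine reduces the burden by a smaller proportion in the deficient mice.

Now, when would I give you different advice? I'd do so if you were impairing monocytes or macrophages. Give this challenge to adjuvant-only CCR2 knockouts on C57BL/6, and they die or must be culled with intestinal bleeding seven to nine days later, although vaccinated knockouts live and clear the lumen. There you pilot for survival and, if only that control group is lost, compare the vaccinated animals across genotypes. With clodronate, even the vaccinated animals can die.

But look at which cell our mice lack. It's the eosinophil, and the four-group design works with eosinophil deficiency. Your unvaccinated deficient mice will be there at the end to tell you whether the deficiency alters worm burden by itself. Dropping them would throw that information away. So use your normal welfare checks, and run the experiment as drawn.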